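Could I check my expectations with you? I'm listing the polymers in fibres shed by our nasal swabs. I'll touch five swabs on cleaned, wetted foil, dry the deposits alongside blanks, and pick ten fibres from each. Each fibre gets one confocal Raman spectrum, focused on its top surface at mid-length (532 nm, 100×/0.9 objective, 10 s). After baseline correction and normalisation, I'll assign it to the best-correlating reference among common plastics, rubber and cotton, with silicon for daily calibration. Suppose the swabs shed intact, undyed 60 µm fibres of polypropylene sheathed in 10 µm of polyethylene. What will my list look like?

I'd expect your list to say polyethylene for essentially all fifty fibres, with the polypropylene missing, apart from any stray contaminants of the sort your blanks pick up.

The deciding question is where the signal comes from. At 532 nm with a 0.9 numerical aperture, the spot is under a micrometre wide, and the confocal sampling depth is roughly one to a few micrometres, depending on the pinhole. You're focusing on the top surface, and the core starts 10 µm below that. The fibres are intact and you're measuring at mid-length, so there's no exposed core in the beam either.

Could some core signal get through anyway? Undyed polyethylene lets light in, and confocal rejection isn't perfect, so you might see faint polypropylene bands near 809 and 841 cm⁻¹. But the spectrum will be dominated by polyethylene, with its bands near 1063, 1130, 1296 and 1440 cm⁻¹. Normalising won't change that balance, and taking the single best correlation discards the minor component. You'll get convincing matches, and more fibres will just repeat the same answer.

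That omission is substantial. If 60 µm is the overall diameter, the core is 40 µm across, so it makes up (40/60)², or about 44%, of the volume. Your list would correctly describe the surfaces while leaving out nearly half the material shed.

I'd add a depth series on a few fibres from each swab, stepping down towards the centre. Refraction puts the real focus deeper than the stage movement suggests and blurs it, but the polypropylene bands should clearly grow as you enter the core. Better still, cut some fibres and measure the rim and centre of the cross-section separately. Inspect those spectra for both polymers, and you can then list the fibres as bicomponent, with a polyethylene sheath and a polypropylene core.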